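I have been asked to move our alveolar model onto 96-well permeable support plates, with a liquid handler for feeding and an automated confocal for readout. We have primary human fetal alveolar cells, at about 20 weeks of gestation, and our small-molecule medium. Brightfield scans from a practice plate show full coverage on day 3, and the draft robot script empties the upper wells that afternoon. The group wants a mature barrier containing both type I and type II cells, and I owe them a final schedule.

That aspiration command needs to move. Full coverage tells me that a type I-like sheet has formed, but type II cells accumulate on top afterward, and they do so better under liquid. Draining on day 3 would leave me fewer of them. Air is useful later, to mature junctions and surfactant production in a population that already exists. I will set up the run this way.

1. I will coat the membranes with growth factor-reduced Matrigel and dispense 50,000–60,000 cells/cm².
2. The robot will feed every two to three days, always with medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Standard supplier medium can turn these cells spindly, so waiting alone is not enough.
3. Both compartments will stay filled until day 14. I expect roughly a tenth of the cells to be type II, with a decline if submersion runs on toward day 21.
4. The robot will empty the upper wells on day 14 and feed from below until use on days 21–28. If we are rushed, a week submerged and a week in air will serve.
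5. For each lot, I will image submerged wells on days 3, 7, 14, and 21, calculate 100 × HTII-280+ cells / total nuclei, and move the lift to where this plateaus. Counts per area will show whether other cells are merely disappearing.
6. I will identify type I cells with HTI-56. SP-B and pro-SP-C cannot give me a type II count, because nearly all these immature cells express them.
7. I will check maturation by junction imaging and phosphatidylcholine, assaying apical washes if we need to show secretion.

The timings rest on limited work from one laboratory, so my first plate will include early-lifted and never-lifted wells harvested at the same age.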